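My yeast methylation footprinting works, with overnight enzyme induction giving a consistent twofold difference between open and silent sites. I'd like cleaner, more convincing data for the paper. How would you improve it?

I'd replace the overnight endpoint with a time course and report methylation rates. Silent chromatin can leak with prolonged exposure. Open sites have probably plateaued while silent ones catch up, so twofold may understate the difference.

- Sample at 0, 15, 30, 60, 120 and 240 minutes, with zero revealing any leak. If you use galactose, keep strains off it until induction, even on plates, and pregrow in raffinose for a prompt start.
- If labelling is too fast or leaky, use a weaker or estradiol-inducible promoter.
- Include a sir deletion or cells grown in 5 mM nicotinamide, to show that protection at the same sequence depends on silencing. Immunoblot the enzyme to exclude unequal induction.
- Normalise to an open locus in each sample, and use unmethylated and fully methylated DNA as standards.

Pilot once, then run three independent cultures, stopping samples immediately in cold ethanol. Give the induction time with any ratio. If the initial rates still differ twofold, report that confidently.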